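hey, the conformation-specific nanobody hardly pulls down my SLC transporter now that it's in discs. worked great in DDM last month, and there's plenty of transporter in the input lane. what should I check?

Most likely the transporter has settled into a different conformation in lipid. DDM often favors one state, and a bilayer can shift the balance away from the one your nanobody recognizes.

The quickest check is to run three pulldowns side by side with the same nanobody: transporter in DDM, intact discs, and discs dissolved in about 1% DDM for 30 to 60 minutes. If dissolving the discs restores binding, the protein is fine and it's one of the first two causes below.

- If the conformation has shifted, a ligand that favors the nanobody's state should rescue binding in intact discs. Try the appropriate inhibitor, or add or remove substrate and the coupling ion. Longer term, try a more native lipid mix, with cholesterol for a mammalian transporter.
- If the belt or headgroups hide the epitope, ligands won't help much. Bind free nanobody first, at 1 to 5 µM, then capture it, or use a longer linker to the beads. If that fails, move to a larger scaffold such as MSP1E3D1 or MSP2N2.
- If the DDM control fails too, suspect the nanobody, beads or buffer. Use a fresh aliquot and match last month's salt and pH.
- If the DDM control works but dissolved discs don't, the transporter may have been damaged during reconstitution, since the input lane also counts unfolded protein. Check SEC and ligand binding, then reconstitute fresh protein with a stabilizing ligand and slower detergent removal.

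Check your tags as well. If you capture the nanobody on nickel and the MSP still has its His tag, empty discs can compete for the resin. Keep detergent out of the washes for intact discs, and keep those washes brief, because a faster off-rate can wipe out a pulldown despite decent binding. Co-elution on SEC or BLI will help confirm that.

If you just need the complex, form it in DDM and reconstitute with the nanobody already bound, keeping a two- to threefold excess throughout.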